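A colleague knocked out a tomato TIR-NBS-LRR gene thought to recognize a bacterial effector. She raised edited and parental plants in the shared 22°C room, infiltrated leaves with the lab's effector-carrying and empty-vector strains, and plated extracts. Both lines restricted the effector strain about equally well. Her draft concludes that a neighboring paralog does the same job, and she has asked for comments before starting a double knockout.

Every plant behind this conclusion grew at one temperature. Backup resistance can fail with less warming than the receptor being tested, so a cool room can conceal an important gene. In Columbia Arabidopsis, losing RPS4 can leave AvrRps4 resistance intact at 22°C but abolish it at 24°C, which is why that gene is best measured near 24°C. Part of the cover comes from SNC1, a gene particular to that accession.

Before more editing, she should grow and infect both tomato lines at 22°C and 24°C, keeping light and humidity matched. For each line, protection is the mean log10 empty-vector count minus the mean log10 effector count. Parental protection minus knockout protection gives the gene's nonredundant share at that temperature.

If both lines remain equally protected, she can go slightly warmer, provided the parent still resists. Any gap needs an independent repeat. Laboratories disagree even about the Arabidopsis effect, so she must establish whether tomato has such a window. For now, her draft can say only that the gene was not detectably required in this cultivar at 22°C.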